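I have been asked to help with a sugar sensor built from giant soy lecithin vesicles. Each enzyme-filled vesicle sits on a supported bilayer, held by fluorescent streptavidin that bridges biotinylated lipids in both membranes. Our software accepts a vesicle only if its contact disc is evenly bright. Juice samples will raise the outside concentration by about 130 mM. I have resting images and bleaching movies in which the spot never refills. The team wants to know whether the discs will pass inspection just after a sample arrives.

Most people would start from the bleaching movies, call the bridges fixed and predict an evenly bright disc, with any broken bridges staying put. But bleaching only tests thermal motion. Juice will draw water out of the vesicle, some of it into the gap underneath, where it raises blisters. These stretch the bridges and drive them sideways far harder than diffusion does. Even a crowded layer can give way with its bonds intact.

First I need to know whether blisters open. The osmotic jump ΔΠ must exceed about c√(k·kBT), with c the bond density, k the bond stiffness and kBT the thermal energy. With the similar neutravidin linkage, 100–150 mM can lift up to half a patch, so I should plan for blisters.

Next I sketch the image: dark holes, no strong rims, and a disc enlarged by roughly their area. Background brightness goes as initial area over remaining adhered area, so it may barely change.

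Then I place the holes. Their fractional reach inward scales as √(D/(RKΔΠ)), where D is solute diffusivity in the gap, R is disc radius and K is membrane water permeability. Their size and spacing scale as √(αz/K), with α the Darcy water mobility and z the gap height. These relations have only qualitative experimental support. Adding biotin should lower D and α, giving smaller holes nearer the edge, but they will still be dark.

Evidence for bond conservation is limited, so I will film lipid and streptavidin separately from the first seconds. Holes should match membrane domes, and background-subtracted streptavidin intensity summed over the adhered area should hold steady. Loss beyond bleaching would suggest breakage. I won't extend this forecast past the first few minutes, since blisters may later bud and bonds may break.

I'll warn the team that well-attached vesicles will probably fail their evenness test.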